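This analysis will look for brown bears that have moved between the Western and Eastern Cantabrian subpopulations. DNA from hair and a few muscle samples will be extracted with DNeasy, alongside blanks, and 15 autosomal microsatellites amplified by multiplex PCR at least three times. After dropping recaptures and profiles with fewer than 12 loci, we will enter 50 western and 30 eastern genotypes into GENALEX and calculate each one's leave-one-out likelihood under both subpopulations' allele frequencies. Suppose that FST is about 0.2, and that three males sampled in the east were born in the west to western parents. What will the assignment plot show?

Each bear will be plotted by its log-likelihood under western allele frequencies against its log-likelihood under eastern frequencies, with the diagonal marking an equal fit to both. An FST of about 0.2 is strong differentiation for microsatellites. Summed over 12 to 15 loci, it should make a typical genotype more likely in its own subpopulation by, roughly, several orders of magnitude. A bear with two western parents carries only alleles drawn from the western gene pool, wherever he was sampled.

The eastern frequencies will be estimated less precisely, since they come from 30 bears against 50. To change an assignment, that error would have to rival the differences between the subpopulations. With 60 and 100 gene copies, the standard error of an allele frequency is at most about 0.065 in the east and 0.05 in the west, whereas informative alleles will often differ by roughly 0.3 or more. Unequal sampling will therefore shift points slightly, but is very unlikely to carry any across the gap between the clusters.

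The three males will themselves be part of the eastern reference sample. Leave-one-out scoring removes each from his own calculation, although the other two still contribute 4 of the remaining 58 gene copies. This will improve his fit to the east somewhat, while leaving the west clearly favoured. We will read a bear as a first-generation migrant when it falls within the cluster opposite to its sampling location.

The plot should show two well-separated clusters on opposite sides of the diagonal. Assuming no other migrants or mixed offspring were sampled, one will contain the 27 eastern residents. The other will contain the 50 western bears together with the three eastern-sampled males, which will stand out as migrants from west to east.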